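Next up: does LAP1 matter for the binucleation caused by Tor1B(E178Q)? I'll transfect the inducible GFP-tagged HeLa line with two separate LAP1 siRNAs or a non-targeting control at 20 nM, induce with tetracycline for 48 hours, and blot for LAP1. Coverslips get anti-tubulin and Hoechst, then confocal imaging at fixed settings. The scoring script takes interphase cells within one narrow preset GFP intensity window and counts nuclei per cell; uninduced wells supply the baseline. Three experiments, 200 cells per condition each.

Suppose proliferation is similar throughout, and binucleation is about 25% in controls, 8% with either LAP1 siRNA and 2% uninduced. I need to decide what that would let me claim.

Provided the blot confirms knockdown, I could claim that LAP1 is needed for most of the binucleation caused by Tor1B(E178Q) in these HeLa cells. Induction adds 23 percentage points over the 2% baseline in controls, but only 6 after LAP1 depletion, so roughly three quarters of the induced effect is lost.

The alternative that most needs weighing is that LAP1 knockdown simply lowers the amount of mutant protein. Less Tor1B(E178Q) could mean less binucleation without LAP1 having any role in the defect itself. For that to explain the result, though, the scored knockdown cells would have to contain appreciably less of it than the scored controls. I am imaging at fixed settings and counting only induced cells within the same narrow, preset GFP window, so they are compared at closely matched expression. A drop in overall expression would change how many cells qualify, but any difference left inside that window is very unlikely to take binucleation from 25% to 8%.

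The rest of the design supports the same reading. Cells must attempt division to become binucleate through failed cytokinesis, and similar proliferation means the knockdown cells have had comparable opportunities. Agreement between two separate siRNAs makes an off-target explanation unlikely. The difference is also well beyond counting noise, at about 50 versus 16 binucleate cells per 200. I will show the three experiments individually and use them as the replicates for statistics.

The remaining 6 points could reflect residual LAP1 or a LAP1-independent route, so I won't call the requirement absolute. The sentence for the write-up would be: "LAP1 depletion with either of two siRNAs reduced Tor1B(E178Q)-induced binucleation from about 25% to 8% at matched expression, indicating that the phenotype depends substantially on LAP1."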